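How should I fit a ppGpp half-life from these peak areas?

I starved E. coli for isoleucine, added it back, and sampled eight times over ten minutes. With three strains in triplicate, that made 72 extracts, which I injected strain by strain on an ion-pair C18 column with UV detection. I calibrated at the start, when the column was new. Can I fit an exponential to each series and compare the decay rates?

Fitting the areas directly assumes that your last injection measured ppGpp as well as your first. Within 30–50 injections, part of its peak can spread into an easily missed hump, probably because divalent metals accumulate. Your strain differences could therefore reflect run order.

Compare a fresh standard's area and shape with the original. If the column tolerates it, flush with 50 mM EDTA, pH 8.0, rinsing with 5% acetonitrile before and afterward. Re-equilibrate and rerun, initially washing every 20–25 injections. If spikes at late-time concentrations remain unmeasurable, use strong anion exchange before fitting anything.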